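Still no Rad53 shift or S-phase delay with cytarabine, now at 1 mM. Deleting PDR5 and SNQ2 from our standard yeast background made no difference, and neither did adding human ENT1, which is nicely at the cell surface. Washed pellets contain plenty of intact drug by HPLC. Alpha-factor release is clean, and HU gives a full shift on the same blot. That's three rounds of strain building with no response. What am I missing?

You are most likely missing a kinase. Cytarabine must become araCTP to act, and budding yeast has no deoxycytidine kinase to add the first phosphate. That explains why cells full of intact drug ignore it, and why changing transport did nothing.

Express human DCK from a strong promoter such as TDH3 in your ENT1 strain. Try a CEN plasmid against empty vector before building anything else. Release from alpha-factor into 0, 10, 100 and 1,000 µM drug in synthetic medium, sampling for Rad53 and DNA content at 30, 60, 90 and 120 minutes. Add the drug 30 to 60 minutes before release so araCTP can accumulate.

If the response stays weak, measure araCTP by ion-pair HPLC or LC-MS, since a nucleoside method can miss it:

- If araCTP is low and the drug remains intact, check DCK by western blot, then try codon optimization or higher copy number. Drosophila dNK is a fallback kinase.
- If araCTP is plentiful, competition from dCTP or removal from DNA may be protecting the cells. Try a Pol δ proofreading mutant such as pol3-5DV, and score growth too, since a Rad53 shift can miss mild stress.
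- If araU appears, delete the cytidine deaminase gene CDD1, although your HPLC makes this a low priority.

You can keep ENT1, but once the drug can be phosphorylated, native uptake can suffice on defined medium lacking thiamine, adenine, uracil and leucine. If your markers allow that medium, test DCK in your original strain too before building ENT1 into any others.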